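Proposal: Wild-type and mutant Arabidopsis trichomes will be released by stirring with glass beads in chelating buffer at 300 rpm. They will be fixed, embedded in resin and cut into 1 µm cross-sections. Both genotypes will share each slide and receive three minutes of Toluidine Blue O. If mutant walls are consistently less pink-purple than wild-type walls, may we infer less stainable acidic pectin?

Review: Variation between dye baths is the obvious objection, but sharing a slide removes it. A brief stain on gently handled cells raises a different question, because anything sheltered from a reagent tends to be underestimated. Whole stirred trichomes are mostly faint after five minutes and pink-purple after an hour, probably because an intact cell admits dye slowly.

For that to mislead you, an unbroken surface must lie between dye and pectin. Your knife cuts through the wall and exposes its full thickness on every section, however gently the cell was collected.

Keep the three-minute stain and compare the cut walls. A consistent loss of pink-purple would support your inference of less stainable acidic pectin in the mutant.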